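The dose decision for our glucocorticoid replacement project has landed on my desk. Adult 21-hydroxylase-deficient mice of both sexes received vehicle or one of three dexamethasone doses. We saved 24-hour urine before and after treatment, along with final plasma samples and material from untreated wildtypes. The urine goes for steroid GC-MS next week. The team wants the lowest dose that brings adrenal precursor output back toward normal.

These urine profiles begin with progesterone, which accumulates because the blocked adrenals also lack CYP17A1. The mice then reduce and heavily hydroxylate it. If I order only human-style metabolites such as pregnanediol, I may rank doses without seeing the informative compound.

My readout should be tetrahydroprogesterone with three added hydroxyls, provisionally at 6, 11 and 16, since it marks deficiency in either sex. Tetrahydrocorticosterone separates genotypes only in females and is undetectable even in normal males.

I will first request full scans of baseline mutants and same-sex wildtypes. The candidate, C21H34O5, should give methyloxime-trimethylsilyl ions at m/z 683, 652 and 562. These predictions also fit tetrahydrocortisol, so I need the full spectrum and retention index before choosing ions for quantification. Without a standard, results remain semiquantitative.

Then I will divide each animal's final daily excretion by its baseline and compare doses with vehicle within each sex. The marker's response to treatment is unproven, so I will recommend the lowest dose that approaches wildtype excretion only if plasma progesterone agrees.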